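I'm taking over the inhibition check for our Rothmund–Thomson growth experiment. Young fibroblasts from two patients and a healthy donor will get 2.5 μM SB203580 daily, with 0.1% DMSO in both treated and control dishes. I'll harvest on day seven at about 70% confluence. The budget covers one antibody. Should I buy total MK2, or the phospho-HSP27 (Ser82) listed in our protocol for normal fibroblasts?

Solvent stress is the obvious concern, but DMSO is matched, so it can't explain a difference between lanes. What separates my options is their distance from the inhibited enzyme. Each extra link gives unrelated activity another place to enter, and a readout that is faithful in one person's cells may be sustained by something else in another's.

MK2 is p38's own substrate, whereas HSP27 is one link further on and accepts phosphate from other kinases. That alone wouldn't tell me it will fail. But there is modest evidence that Rothmund–Thomson cells can keep all their phospho-HSP27 under effective p38 inhibition, for reasons unknown. The healthy donor's band would fade, reassuring me about the assay just as I wrongly declared the patient cells uninhibited.

I'll buy total MK2. Each strain gets adjacent vehicle and drug lanes, on a gel run long enough to split the bands at 45–50 kDa. Actin is too close, so I'll check loading with a total-protein stain. I'll mark any strain lacking a vehicle doublet as inconclusive, and record success wherever the drug removes the upper, activated band and spares the lower.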